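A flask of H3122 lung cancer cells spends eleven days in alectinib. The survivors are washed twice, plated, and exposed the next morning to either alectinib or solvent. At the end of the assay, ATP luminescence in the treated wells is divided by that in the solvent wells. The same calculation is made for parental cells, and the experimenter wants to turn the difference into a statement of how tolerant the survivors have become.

Let U be the signal with active ALK and T the signal under saturating drug. True viability is T/U. If suppression outlasts washing and reduces the solvent signal by a fraction b, that control reads U(1 − b). Measured viability becomes (T/U)/(1 − b), so a hypothetical b of 0.25 turns 60% into 80%.

The real b is poorly known, and this plate cannot reveal it. Therefore measure phospho/total ALK in solvent wells at dosing and readout, against parental and on-drug cells. If it is suppressed, repeat the rechallenge at the earliest verified recovery, remembering that tolerance also fades.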